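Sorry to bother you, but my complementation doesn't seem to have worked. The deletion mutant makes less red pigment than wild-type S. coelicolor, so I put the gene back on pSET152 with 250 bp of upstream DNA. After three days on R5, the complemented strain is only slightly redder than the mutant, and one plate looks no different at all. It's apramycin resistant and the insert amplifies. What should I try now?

You may well have partial complementation, and I'd repeat the comparison before rebuilding anything. Three days is early for judging pigment on R5, and inoculum and plate differences can hide a rescue. pSET152 integration can itself alter antibiotic production, so the fair controls are wild type and mutant carrying empty vector.

Spot equal spore numbers of those and three or four independent complemented clones together on replicate plates without apramycin, and follow them from days two to seven. For numbers, extract weighed mycelium grown on cellophane with acidified methanol and read undecylprodigiosin at 530 nm. Actinorhodin is also red in acid, so wash it out with alkali first. Meanwhile, sequence the insert, since a PCR band won't reveal mutations. If the clones match wild type with empty vector, it has worked.

If rescue stays weak, the likeliest cause is that 250 bp lacks the full promoter, particularly if the gene lies inside an operon. Try about 500 bp, the operon's own promoter, or ermE* with a ribosome binding site.

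Next comes polarity on downstream genes, which you can check by RT-qPCR and fix by supplying them too. If neither approach helps, test an independently made deletion, because a second mutation could be causing the pigment loss.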